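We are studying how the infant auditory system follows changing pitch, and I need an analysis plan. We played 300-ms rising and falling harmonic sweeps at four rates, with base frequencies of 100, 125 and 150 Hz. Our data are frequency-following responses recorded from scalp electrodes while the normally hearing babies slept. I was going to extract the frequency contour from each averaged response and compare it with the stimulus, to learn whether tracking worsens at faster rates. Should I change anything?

Varying the base frequency causes trouble when listeners must label a lone sweep "up" or "down", because overall height sways their answers. Odd-one-out trials with a shared range largely prevent that. Your babies were asleep and made no judgments, so this response bias cannot arise.

Proceed as planned. Reject artifacts and average separately by base, rate and direction. Extract each contour with sliding-window autocorrelation, correct for neural delay, and calculate its root-mean-square error against the stimulus contour. Model that error against rate, including base, direction and a random effect for infant.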